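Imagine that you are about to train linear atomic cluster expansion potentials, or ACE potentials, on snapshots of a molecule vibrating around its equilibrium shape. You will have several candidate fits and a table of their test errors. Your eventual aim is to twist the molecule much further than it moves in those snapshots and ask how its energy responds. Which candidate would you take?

Most of you would take the top scorer, quite possibly a fit with the mean training energy subtracted. Yet that table describes only the region you sampled. Twist azobenzene beyond that region and mean-referenced ACE sends the energy unphysically downward. Notice that nothing has come apart. Tie the one-body terms to isolated atoms instead, and the curve behaves sensibly for much longer, if somewhat too high. Why this helps a torsion is an open question.

So here is what you do. Calculate each element as a lone atom, matching your training settings. Hold the one-body terms at those energies, and subtract one such energy for every atom from each total. Fit what remains together with the forces, and resist the urge to center it. Use a touch more regularization than force error alone recommends.

Other torsions aren't guaranteed the same rescue, so compare about ten reference points reaching beyond your data. If they disagree, add data there and scan afresh. When you must extrapolate, take the atom-referenced candidate, even with its slightly poorer score.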